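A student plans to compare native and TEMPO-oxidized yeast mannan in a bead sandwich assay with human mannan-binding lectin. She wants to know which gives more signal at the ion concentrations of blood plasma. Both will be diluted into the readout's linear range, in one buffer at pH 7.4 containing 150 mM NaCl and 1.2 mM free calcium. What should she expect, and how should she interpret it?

Model answer: Saturation might conceal a difference, but both polymers will be in the linear range.

The design does put dissimilar candidates under one condition, which can penalize whichever works best elsewhere. A common buffer can make a capable plant-wall-degrading enzyme seem inert because the acidity is wrong for it. Likewise, standard 5 mM calcium exaggerates oxidized mannan's disadvantage, part of which disappears at 30 mM and above.

That misleads only when the test condition differs from the one the conclusion concerns. Her question concerns plasma, and 1.2 mM is about plasma's free calcium concentration, so any handicap at that level belongs in her answer.

She should use the single buffer as planned, subtract blanks and compare the concentrations giving equal signal. Oxidized mannan will probably be weaker, and she can report the measured gap as applying at physiological calcium.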